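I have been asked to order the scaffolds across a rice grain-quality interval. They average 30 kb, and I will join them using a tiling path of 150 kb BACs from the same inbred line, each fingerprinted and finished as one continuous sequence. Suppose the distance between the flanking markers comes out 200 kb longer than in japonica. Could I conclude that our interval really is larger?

Clones five times longer than the scaffolds give me pause. When only a link's ends are known, it passes over pieces unseen, and those can form a second chain whose length is wrongly added to the first. With BAC end pairs, I would need intermediate joins beforehand, perhaps from a close relative's draft.

But that error needs an unread interior, and these clones have none. Each scaffold aligns directly beside its neighbors, and the distance between markers consists of sequenced bases. The extra length would be real, provided the japonica interval is also finished without gaps. I will order the scaffolds straight along the BACs and report the difference.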